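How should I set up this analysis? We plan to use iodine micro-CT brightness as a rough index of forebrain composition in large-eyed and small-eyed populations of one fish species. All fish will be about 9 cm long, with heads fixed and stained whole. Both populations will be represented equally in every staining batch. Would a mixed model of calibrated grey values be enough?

Batch variation is what most reviewers would query, and your balanced batches deal with it.

The harder problem is that your groups differ in a strong absorber next to the measurement site. Such an object hardens the beam by removing its softer X-rays, which can depress readings nearby. When the absorber varies by group, so can the error.

Lenses take up iodine heavily, and larger eyes generally hold larger lenses. Your large-eyed fish may therefore show darker forebrains even if the tissue is identical. The bias is unmeasured and confounded with population, so your model cannot reliably subtract it.

Deal with it at the bench by removing both lenses from every fish before staining. Slit the corneal margin, cut the lens free of its ligament and muscle, and lift it out of the eye cup, which stays in place. Leave skulls unopened and pilot four days in 50 mL of 1% iodine and 2% potassium iodide, fresh each day. Fit your model once scans confirm full penetration and no orbital streaking.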